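A proteasome biochemist might reasonably expect that clipping the last residue from a docking tail would abolish its grip. Yet yeast proteasomes with a clipped Rpt2 tail withstand a challenge that loosens those missing all three docking residues. The remaining two possibly still make contact.

Cloners place similar trust in withholding inducer. Nevertheless, uninduced genes for importing benzoate and coupling it to coenzyme A can prevent recovery of clones, probably because background expression gradually exhausts that essential cofactor. Both workers count a reduction as an elimination.

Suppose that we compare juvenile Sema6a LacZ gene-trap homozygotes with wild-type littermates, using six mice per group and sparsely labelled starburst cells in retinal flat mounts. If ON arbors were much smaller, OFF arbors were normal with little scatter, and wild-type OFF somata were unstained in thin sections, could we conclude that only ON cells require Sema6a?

That inference rests on an inactivation that leaves the working parts available, and their residual output can be enough for some purposes. The retained exons resemble the clipped tail, and splicing around the cassette resembles uninduced expression. Unlike failed cloning, however, the result gives no sign of trouble. This trap apparently preserves enough function to spare OFF cells, making a shared requirement look selective. With a deletion, expect juvenile OFF arbors to lose nearly half their area. Before claiming selectivity, do the following.

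1. Cross males carrying a floxed early coding exon to Sox2-Cre females to obtain a germline deletion.
2. Backcross for about five generations, removing Cre, and intercross heterozygotes.
3. Confirm protein loss by western blot with a validated antibody.
4. Measure both cell types in deletion, trap and wild-type mice of matched age and background.
5. Recheck negative staining with a tagged allele across development, imaging whole cells to catch protein near the dendrites.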